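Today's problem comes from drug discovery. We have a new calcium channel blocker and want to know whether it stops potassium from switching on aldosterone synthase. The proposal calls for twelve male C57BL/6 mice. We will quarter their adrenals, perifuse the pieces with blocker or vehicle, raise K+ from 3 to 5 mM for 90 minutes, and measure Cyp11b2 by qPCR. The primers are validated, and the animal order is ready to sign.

Before you sign, change that order to females. This potassium step roughly doubles Cyp11b2 mRNA in female fragments, whereas you should expect male fragments to stay flat. Males spare you the estrous cycle, but they can leave your blocker with nothing to block. Feed a potassium-deficient diet the night before, as the working protocol does, although its necessity is untested. The evidence for the male failure is thin, so if you need males, first run them with vehicle beside females. Look for a shift of about one PCR cycle before you test any drug.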